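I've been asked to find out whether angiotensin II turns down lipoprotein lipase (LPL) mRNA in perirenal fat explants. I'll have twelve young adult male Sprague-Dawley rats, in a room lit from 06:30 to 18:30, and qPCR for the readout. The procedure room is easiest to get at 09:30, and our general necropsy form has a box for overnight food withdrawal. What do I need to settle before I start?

The state of the donors comes first. The hormone lowers LPL mRNA in this depot when fed rats are sampled 6 or 12 hours after lights-on. It has no detectable effect on fat taken at lights-on or mid-dark, and a 12-hour fast wipes out the response even at six hours. By ticking that box, I could make a working hormone look useless.

Low phospholipase C β4 is the likely explanation. Isolated visceral fat cells need it for the suppression, and in tissue it peaks in the second half of the light phase and falls with fasting. But LPL might already be too low to fall, or something downstream might be blunted. My steps are the same either way.

1. I'll mark the cages so that food stays in overnight and until euthanasia.
2. I'll collect at 12:30. For mRNA, 18:30 would also do.
3. I'll keep the perirenal fat separate, since the hormone raises LPL in inguinal fat.
4. I'll use one preculture length throughout. It's unclear whether timing still matters after about two days in culture, so resting the explants isn't a dependable shortcut.
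5. I'll split each rat's fat between vehicle and 1 µM angiotensin II for 12 hours, remembering that this far exceeds circulating levels.

Could I use 09:30? Mid-morning isn't established, so I'd have to test it. I'd take several fed rats at each of 09:30 and 12:30, use identical preculture and the same paired treatment, and compare suppression directly between times. Clear, similar drops would let me keep mornings, while a better drop at 12:30 would mean switching. If neither responded, I'd check food access, depot, peptide and explant health. That would tell me whether timing matters, though not why.

With only twelve rats, I'd rather spend them on the main question. I'm requesting the room for 12:30 and leaving the food in.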